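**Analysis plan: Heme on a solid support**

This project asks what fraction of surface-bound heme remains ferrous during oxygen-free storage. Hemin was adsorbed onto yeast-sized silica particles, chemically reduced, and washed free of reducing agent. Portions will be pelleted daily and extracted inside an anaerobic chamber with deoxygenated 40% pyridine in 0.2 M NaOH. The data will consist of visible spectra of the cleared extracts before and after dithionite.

Dismissing these readings as inflated by strong pyridine would be a mistake. That bias arises with intact yeast, where 40% pyridine probably releases internal reductants, and it calls for a short 10% wash before cell removal and adjustment to 20%. Washed silica has neither membranes nor cytoplasm to leak.

We will therefore extract as planned and read the samples in sealed cuvettes. Using blanked, baseline-corrected spectra, we will calculate percent ferrous as 100 × A557 before dithionite / A557 after, and plot it against days in storage.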